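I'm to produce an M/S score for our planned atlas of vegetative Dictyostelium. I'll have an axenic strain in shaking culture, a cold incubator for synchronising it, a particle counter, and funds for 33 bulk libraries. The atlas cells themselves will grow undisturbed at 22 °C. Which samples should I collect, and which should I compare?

I'll be calibrating on treated cells and applying the result to untreated ones, with a counter that registers division only once it's over. Any such calibration can slip in two ways. The earliest cycle may still bear the treatment's imprint, and the relevant messages may have come and gone before the numbers move.

The counter will draw me towards the steep rise at 2–3 hours after rewarming. Yet that cycle shows little of the usual M/S program, probably because the cold distorts it, and it ends with growth genes peaking. If I called that M/S, the atlas could have its phases swapped.

The stretch I need comes before the second, more ragged division near 8 hours. Three cultures sampled hourly from 0 to 10 hours will use my 33 libraries. I'll pencil in 5–7 hours as M/S and 3 hours as G2, leaving 0–2 out of the comparison.

Those hours aren't firmly established, so I'll bin genes by peak time and test the bins against markers of the atlas's cytokinesis and translation clusters, using genes measured in both datasets as background. With the windows settled, I'll keep genes that peak in the pre-division window and significantly exceed the growth reference.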